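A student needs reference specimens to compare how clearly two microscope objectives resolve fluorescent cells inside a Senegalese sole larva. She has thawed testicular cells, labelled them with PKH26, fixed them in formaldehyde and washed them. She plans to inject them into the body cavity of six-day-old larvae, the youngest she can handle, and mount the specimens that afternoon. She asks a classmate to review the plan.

**1. What would a hasty review get wrong?**

It would reject these larvae as too young and delay the work needlessly.

**2. When would that objection apply?**

It applies when living germ cells must colonise the gonad. Sole should then be entering metamorphosis, around day 10 at 22 °C. Her cells are fixed and serve only as optical targets, so colonisation plays no part.

**3. How should she proceed?**

She should inject the six-day-old larvae under anaesthesia, euthanise and mount them, and image the same fields with both objectives, using uninjected siblings to check autofluorescence.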